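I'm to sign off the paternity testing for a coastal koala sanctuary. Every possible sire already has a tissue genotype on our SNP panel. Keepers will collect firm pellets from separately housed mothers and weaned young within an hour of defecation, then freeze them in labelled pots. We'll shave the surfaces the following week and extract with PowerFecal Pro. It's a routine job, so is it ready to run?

An unsampled father would normally be the first objection, but all the candidates are on file.

I'm less comfortable with harvesting a skin of useful material by carving it off a lump. Anything that thin is probably collected patchily by a blade, and arrives mixed with whatever was underneath. Starting with fresh material doesn't fix that.

In our case I want gut lining cells and would be getting a good deal of eucalyptus. Frozen, shaved koala pellets lose something like two thirds of their loci. A trio comparison needs calls in both mother and youngster, so the usable set would shrink further, and related males might become impossible to separate.

It isn't ready, then. The cells need to be washed off before freezing. I'll replace the pots with wide tubes holding 800 µL of CD1 lysis buffer, and rewrite the keepers' sheet: add one fresh pellet, cap, shake without breaking it, remove the pellet, and freeze the liquid at −20°C. We'll settle the shaking in a small pilot so that everyone does it alike. The wash alone goes into the kit, and I'll check that replicate pellets give matching genotypes before assigning any fathers.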